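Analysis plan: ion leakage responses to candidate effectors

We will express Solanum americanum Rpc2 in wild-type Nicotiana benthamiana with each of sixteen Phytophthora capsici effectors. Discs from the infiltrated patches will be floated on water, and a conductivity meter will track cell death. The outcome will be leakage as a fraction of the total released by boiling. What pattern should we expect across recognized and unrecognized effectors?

The usual analysis calls recognition wherever leakage exceeds an empty-vector control, but here that would flag unrecognized effectors too. Rpc2 activates the plant's own NRC helpers and kills without any effector, so we expect high leakage in every treatment containing it. Subtracting the Rpc2-only reading cannot recover a response from tissue that is already dead, and Rpc2 still kills under the SaNRC4a promoter.

We will therefore amend the design. After confirming that Rpc2 alone leaves nrc2/3/4 knockout tissue healthy, we will infiltrate that line with Rpc2, 35S-driven S. americanum NRC2 and one effector at OD600 0.2. At three days, we expect no visible background and clear effector-dependent death, with correspondingly raised leakage.

Hits will be retested with an unrelated sensor and the same helper. Baseline readings will be reported as inconclusive, since this system may miss effectors, and candidates will also be co-expressed with Rpc2 in susceptible S. americanum SP2271 (OD600 0.5, five days). Our primary contrast will be leakage with sensor, helper and effector minus leakage with sensor and helper, within each knockout leaf.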